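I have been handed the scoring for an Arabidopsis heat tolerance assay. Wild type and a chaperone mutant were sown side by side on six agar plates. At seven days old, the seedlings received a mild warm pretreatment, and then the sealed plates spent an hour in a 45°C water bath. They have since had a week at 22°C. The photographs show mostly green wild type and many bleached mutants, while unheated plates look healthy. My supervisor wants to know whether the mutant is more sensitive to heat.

My most important step is to compare survival within each plate, since those seedlings shared the same exposure. I will hide the genotype labels, count a seedling as alive if it has made new green leaves, and calculate the surviving fraction for each half.

Could dry air explain the deaths? That worry belongs to potted plants grown for weeks above about 32°C. They need at least 80% relative humidity, probably because water loss otherwise outruns the roots. If these were pots failing in a chamber at 60%, I would ask for a humid repeat before assigning a heat limit.

But these seedlings were sealed over moist agar and heated briefly. There was no prolonged exposure to drying air, so I have no reason to add a humidity treatment.

I will go ahead with the normal analysis, treating the six plates as paired observations and checking the unheated plates for baseline differences. If mutant survival is consistently lower, I will report greater sensitivity to this heat shock, giving the pretreatment, exposure and recovery times.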